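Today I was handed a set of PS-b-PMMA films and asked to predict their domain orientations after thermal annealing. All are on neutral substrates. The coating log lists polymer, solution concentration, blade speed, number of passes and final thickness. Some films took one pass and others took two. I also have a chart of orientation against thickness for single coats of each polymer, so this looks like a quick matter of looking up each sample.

Looking up total thickness could mislead me for the two-pass films. Each coat apparently forms domains before the boundary heals, and that orientation can survive prolonged heating.

I will confirm that thickness adds with each pass, then read the chart at the thickness of one coat. Where that gives vertical cylinders, I will provisionally predict that both layers stand and fuse. The mechanism is inferred, and a buried boundary may behave differently, so I need cross-sections against equally thick single coats for each polymer. Finding no seam will not rule out an effect.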